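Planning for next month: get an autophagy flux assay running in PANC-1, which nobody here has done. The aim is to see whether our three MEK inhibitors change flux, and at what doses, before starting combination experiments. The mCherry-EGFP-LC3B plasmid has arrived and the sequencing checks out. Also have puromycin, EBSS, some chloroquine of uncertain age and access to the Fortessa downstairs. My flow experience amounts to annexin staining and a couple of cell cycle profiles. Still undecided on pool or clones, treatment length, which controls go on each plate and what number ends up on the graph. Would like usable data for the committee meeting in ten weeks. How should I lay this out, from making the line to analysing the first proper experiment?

Use a sorted pool, which is quicker than clones and avoids their quirks. In weeks 1 to 4, run a puromycin kill curve (about 0.5 to 8 µg/ml), checking that your plasmid carries that marker. If it is viral, package it and transduce to under 30% positive; otherwise transfect. Select, sort for low to moderate expression and freeze stocks. If possible, also make a control pool expressing mCherry-EGFP without LC3. Confirm that the Fortessa has a 561 nm laser.

Spend weeks 5 and 6 on controls. Buy Torin 1 and bafilomycin A1 rather than trusting the chloroquine. Compare overnight 250 nM Torin and 4 to 8 hours of EBSS, with and without 100 nM bafilomycin. PANC-1 has high basal autophagy, so bafilomycin should lower the mCherry/GFP ratio even in fed cells. Pilot one MEK inhibitor at 24 and 48 hours. Degradation can lower mCherry along with GFP, hiding flux in the ratio. This may not happen in PANC-1, so check each colour in these pilots.

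In weeks 7 to 9, run three independent experiments with six to eight doses per inhibitor, probably at 48 hours. Every plate needs DMSO, Torin and bafilomycin, plus top dose with bafilomycin for the final night. Bring parental and single-colour cells for setup, and confirm inhibition by phospho-ERK blot.

Read cells unfixed with DAPI, collecting 10,000 live, reporter-positive singlets. If mCherry holds steady, calculate mCherry/GFP per cell and graph the median, relative to DMSO, against dose. Higher means more flux. If both colours fall, graph GFP loss (autolysosome formation) and mCherry loss (degradation) separately, correcting each for nonspecific changes against the identically treated control pool. If the line runs late, LC3-II blots with and without bafilomycin will still give you committee data.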